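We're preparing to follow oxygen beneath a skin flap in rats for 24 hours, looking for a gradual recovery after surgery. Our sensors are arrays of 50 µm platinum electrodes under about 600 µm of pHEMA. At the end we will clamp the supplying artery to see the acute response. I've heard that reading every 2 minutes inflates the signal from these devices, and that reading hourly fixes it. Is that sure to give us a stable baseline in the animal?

No. Hourly reading is the right starting choice, but whether it improves stability in tissue is unsettled.

In air-saturated, protein-free buffer, these sensors gain roughly two thirds in signal over a day of pulses 2 minutes apart, and hourly reading cuts that drift about twentyfold. Fouling is a separate matter: in albumin solution they lose sensitivity even on an hourly schedule. In the pig abdomen, read every 2 minutes, they lose sensitivity overall while still detecting acute ischaemia and relative oxygen changes. In your flap, allow for drift in either direction.

Here is how I would run it.

1. Soak the sensors in phosphate-buffered saline (PBS) for a day or more, then record each one's current in air-saturated PBS at body temperature.
2. Make every reading a 20-second step to −0.5 V against Ag/AgCl, averaged over its last 5 seconds. A more negative current is a larger signal.
3. Read hourly during recovery. Dense sampling adds little to a slow trend when the sensor needs over half an hour to respond fully, and any growth caused by pulsing would resemble the recovery you hope to see.
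4. Switch to 2-minute readings shortly before clamping, and continue long enough for that slow response to develop. Express the fall relative to the readings just before the clamp.
5. Retrieve the sensors and repeat the PBS measurement at the same temperature. This shows net change only, because a gain and a fouling loss can cancel.

Expect the final PBS signal to be smaller than the first. Report that loss beside each trace, and do not interpret slow changes of similar size as physiology. Go ahead with hourly readings for the 24 hours, keep the fast schedule for the clamp, and present both as relative oxygen changes.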